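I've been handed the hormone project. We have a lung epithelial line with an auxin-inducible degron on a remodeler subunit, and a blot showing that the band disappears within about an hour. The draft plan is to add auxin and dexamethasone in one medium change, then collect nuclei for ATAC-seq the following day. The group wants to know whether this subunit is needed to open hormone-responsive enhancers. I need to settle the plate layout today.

A rushed experiment could wrongly call the subunit dispensable. Dexamethasone acts within minutes, so enhancers might open before the protein, or its effect on chromatin, has gone.

My main comparison will be auxin against vehicle, begun 24 hours before hormone and maintained throughout. At hormone addition, I'll check depletion, viability and baseline accessibility. That lead time is a guess for this line, so one series will shift only the start, keeping auxin until harvest. Another will keep the early start and shift only the washout, with blots confirming recovery. Together they should locate the sensitive period.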